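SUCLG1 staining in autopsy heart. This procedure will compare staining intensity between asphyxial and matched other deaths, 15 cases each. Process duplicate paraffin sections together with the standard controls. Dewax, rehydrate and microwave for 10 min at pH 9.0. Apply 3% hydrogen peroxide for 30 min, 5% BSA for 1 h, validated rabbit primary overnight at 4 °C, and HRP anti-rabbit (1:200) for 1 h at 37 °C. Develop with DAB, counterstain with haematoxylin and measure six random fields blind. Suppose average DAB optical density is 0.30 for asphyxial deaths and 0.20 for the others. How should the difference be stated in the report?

State the result as follows: "Mean myocardial SUCLG1 immunostaining was higher in asphyxial deaths than in matched other deaths (DAB optical density 0.30 versus 0.20; difference 0.10; 15 cases per group)." Add each group's standard deviation, the 95% confidence interval for the difference and the p value. These must come from the individual case values, since the two means alone do not establish significance.

Average the fields and duplicate sections to obtain one value per case, and plot all 30 values. Use a paired analysis if cases were individually matched, or Welch's t-test if only the groups were matched. The difference may also be described as a 50% higher mean optical density. Keep that wording tied to staining, because DAB intensity is not strictly proportional to the amount of protein.

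Heart tissue contains myoglobin and trapped blood, so it is reasonable to ask whether residual peroxidase activity, or nonspecific binding of the secondary antibody, could have been counted as SUCLG1. To explain the result, background would have to be greater in the asphyxial group by 0.10, which is half the entire signal in the comparison group. Thirty minutes in 3% hydrogen peroxide is a thorough quench, particularly after fixation and heat retrieval, and the BSA block limits nonspecific binding. Background of that size from either source would also be plainly visible in the standard control without primary antibody. Any faint background shared by sections processed together would raise both means and largely cancel in their difference.

With the routine controls reading as expected, no further blocking or correction is needed, and the finding is reported as stronger SUCLG1 immunostaining in the asphyxial group.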